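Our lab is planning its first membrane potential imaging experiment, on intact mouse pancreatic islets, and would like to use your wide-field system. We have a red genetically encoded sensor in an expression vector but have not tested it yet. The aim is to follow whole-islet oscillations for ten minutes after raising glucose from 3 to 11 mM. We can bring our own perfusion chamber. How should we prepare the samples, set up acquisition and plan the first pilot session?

Test the sensor first, then book a half-day pilot. Transfect HEK or INS-1 cells and check for membrane labelling and a response to 30 mM KCl. Plasmids transfect intact islets poorly, so plan on adenovirus, or use reaggregated transfected cells if packaging is impractical.

- Rest isolated islets overnight, transduce at a few doses and image about 48 hours later. Expect mostly outer cells to be labelled.
- Send us the sensor's name and spectra, chamber dimensions and biosafety details beforehand. The chamber needs a coverslip base, with islets attached or gently restrained.
- Equilibrate in 3 mM glucose for 30 to 60 minutes, perfusing at about 1 mL/min and 35 to 37 °C.
- Start at 10x or 20x and 10 to 20 Hz, with binning and minimal light. This captures bursts, though not individual spikes.

On the day, first record a full-length run in 3 mM glucose to measure bleaching and drift. If your sensor is a rhodopsin such as Archon1, its photostability in laser-lit single cells may not carry over to whole islets, because a lamp excites it weakly and background may fade too. On fresh islets, record three minutes of baseline, switch to 11 mM and finish with KCl. Allow 20 minutes at high glucose if possible, because onset takes a few minutes and slow oscillations can last five minutes each. Time the perfusion delay with dye beforehand.

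Bring untransduced islets to measure autofluorescence and its drift, and a calcium dye too. Calcium oscillations without a voltage signal would point to the sensor or its detection.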